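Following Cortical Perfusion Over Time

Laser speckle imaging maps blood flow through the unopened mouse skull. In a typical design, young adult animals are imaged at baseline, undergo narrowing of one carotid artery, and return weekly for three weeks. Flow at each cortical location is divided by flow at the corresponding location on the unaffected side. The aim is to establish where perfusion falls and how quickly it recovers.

These ratios require an unobstructed view on both sides. Flow is estimated as 1/K², where K is local standard deviation divided by mean intensity. Flaws in the skull coating appear black and can pass for poor perfusion. Self-setting cyanoacrylate and methacrylate often make such flaws permanent.

The preferred covering is therefore NOA61, an optical adhesive that remains workable until exposed to ultraviolet light. Once the head plate glue has dried, the surgeon deposits a little centrally, seats a coverslip, and fills inward from its margin. Crucially, all bubbles are removed under a microscope before curing. The eyes are protected, and illumination stops once the adhesive is solid.

The bone needs no chemical treatment. EDTA does not measurably help, while urea/detergent preparations commonly lose transparency during follow-up.

Experience varies among laboratories, so each window should be assessed at baseline and weekly. Compare dark patches with 530 nm images, record the proportion of the field obscured, and omit affected locations together with their contralateral counterparts.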